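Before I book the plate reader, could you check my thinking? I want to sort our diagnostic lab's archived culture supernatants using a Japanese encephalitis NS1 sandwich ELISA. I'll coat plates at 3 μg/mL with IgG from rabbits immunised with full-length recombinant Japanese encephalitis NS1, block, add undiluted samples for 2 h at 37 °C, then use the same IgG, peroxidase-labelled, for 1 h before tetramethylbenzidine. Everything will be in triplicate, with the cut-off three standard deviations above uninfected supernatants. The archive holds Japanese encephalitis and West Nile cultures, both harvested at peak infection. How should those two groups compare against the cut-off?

Your rabbit IgG is polyclonal, so it will recognise epitopes all over NS1, and I wonder how many West Nile shares. The viruses belong to the same serocomplex, with roughly two-thirds or more of their NS1 residues identical, so probably plenty. Both capture and detection would cross-react. Could weaker binding still keep West Nile negative? That is unlikely with undiluted, peak-infection supernatants rich in NS1 and a cut-off barely above background.

I expect both groups to exceed the cut-off, with West Nile perhaps lower but possibly overlapping. To sort the archive, use virus-specific RT-PCR or a monoclonal pair verified not to detect West Nile NS1.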